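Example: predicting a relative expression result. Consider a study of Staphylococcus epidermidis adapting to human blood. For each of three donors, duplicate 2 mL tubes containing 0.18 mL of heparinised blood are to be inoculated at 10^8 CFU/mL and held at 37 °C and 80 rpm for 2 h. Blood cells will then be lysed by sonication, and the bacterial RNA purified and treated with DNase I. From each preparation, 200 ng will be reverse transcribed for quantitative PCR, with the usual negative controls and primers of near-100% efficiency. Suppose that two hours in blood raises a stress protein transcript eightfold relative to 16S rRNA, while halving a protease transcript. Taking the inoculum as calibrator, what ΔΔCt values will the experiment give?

Let's write down the definitions first. We take ΔCt as the target Ct minus the 16S Ct, and ΔΔCt as that value in blood minus its value in the inoculum. With doubling every cycle, relative expression is 2 raised to the power of −ΔΔCt.

Now we ask whether such a small blood volume could distort things. What each bacterium encounters depends mainly on the concentrations of plasma factors, blood cells and other bacteria, and these do not change with volume at a fixed CFU/mL. The headspace is large, but saturating about 1.8 mL of air in a closed tube at 37 °C takes less than 0.1 µL of water, so evaporation is negligible. Gas exchange may differ somewhat from that in a fuller tube, but it is unlikely to shift expression by the twofold needed to move a whole cycle, and our supposed changes already describe the response to this incubation.

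What about recovery? We start with about 1.8 × 10^7 bacteria per tube, which should contain roughly several hundred nanograms of RNA or more. That makes 200 ng plausible, if not generous. Staphylococci withstand sonication that breaks blood cells, and any general loss of material removes target and 16S together, leaving their ratio intact.

We might also have some host RNA in that 200 ng, whereas the inoculum has none. If it made up half the input, both the target and 16S would come up one cycle later, and the subtraction would cancel the shift. It would matter only if it pushed a target close to the detection limit, which is unlikely at this bacterial load.

So we expect a ΔΔCt of −log₂(8) = −3 for the stress protein transcript and −log₂(0.5) = +1 for the protease transcript, with the inoculum at zero by definition.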